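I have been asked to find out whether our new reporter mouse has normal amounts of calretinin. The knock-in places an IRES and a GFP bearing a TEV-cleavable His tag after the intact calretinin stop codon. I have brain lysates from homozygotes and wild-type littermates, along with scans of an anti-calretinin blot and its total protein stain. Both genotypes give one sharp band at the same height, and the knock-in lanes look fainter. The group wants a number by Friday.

Before comparing intensities, I need to know whether a molecule of calretinin is equally detectable in both genotypes. That can fail when one form is fused to a tag. Even a few kilodaltons can smear a band and make a normal amount look reduced. With a cleavable fusion, I would run both genotypes with and without protease and take abundance from the cleaved lanes.

Here, though, translation of calretinin ends at its own stop codon. The IRES starts a separate polypeptide, and the His tag and TEV site belong to that GFP. Both genotypes make the same calretinin, which fits the matching bands. Protease would have no tag to remove from it, so ordinary densitometry is the right analysis.

1. I will check that the scans are unsaturated and use a lysate dilution series to confirm that our loading lies in the linear range.
2. I will measure each band with the same size of box and subtract local background, comparing animals run on the same membrane.
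3. I will divide each value by the total protein signal in its lane.
4. I will average any repeated lanes so that each mouse contributes one value.
5. I will calculate R = mean knock-in signal / mean wild-type signal, with a confidence interval across mice.

If the interval lies wholly below one, I will report reduced calretinin abundance. That would be biologically plausible, because an insertion after the coding region can alter a transcript's processing or stability without changing its protein. If the interval is narrow and includes one, I will report similar levels. If it is wide, I will say that we need more animals to judge the size of any difference.

The lysates I already have are suitable, and I can start on the scans today.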